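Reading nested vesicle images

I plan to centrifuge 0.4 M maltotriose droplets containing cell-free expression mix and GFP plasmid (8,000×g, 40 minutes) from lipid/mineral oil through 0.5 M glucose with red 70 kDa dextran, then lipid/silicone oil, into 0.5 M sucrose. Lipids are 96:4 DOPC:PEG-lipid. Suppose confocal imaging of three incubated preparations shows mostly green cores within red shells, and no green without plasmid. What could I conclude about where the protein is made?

The location of GFP shows where it ends up, so the main question is whether material could have moved between compartments. Membranes can develop transient defects as they form at the oil–water interfaces. For synthesis to occur in the shell as well, though, those defects would have to pass plasmid, ribosomes, polymerase and translation factors in amounts that still work after dilution. Cell-free expression falls off steeply when the mix is diluted, so slight leakage would achieve very little. Openings large enough for ribosomes should also admit 70 kDa dextran to the core and, if they persisted, release the smaller GFP. Distinct green cores and red shells argue against exchange on that scale. Small solutes could cross unnoticed, but that would mainly affect yield. Occasional vesicles with mixed colours would most likely have a ruptured inner membrane.

Some GFP could also be made before the vesicles are assembled, since the mix is complete during the 40-minute spin. To account for your images, most of the synthesis would have to happen in that early period, whereas these reactions usually run for hours. It should be a minor contribution, especially if you keep the mix cold beforehand, and an image taken straight after assembly would show how much there is. The absence of green without plasmid already excludes autofluorescence and dextran bleed-through as the source.

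You could reasonably conclude that GFP is expressed from the plasmid in the inner compartment and retained there, while the surrounding dextran compartment stays distinct. The images cannot exclude trace amounts in the shell below your detection limit, but they give no reason to suspect meaningful synthesis there. Report the fraction of nested vesicles showing this pattern.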